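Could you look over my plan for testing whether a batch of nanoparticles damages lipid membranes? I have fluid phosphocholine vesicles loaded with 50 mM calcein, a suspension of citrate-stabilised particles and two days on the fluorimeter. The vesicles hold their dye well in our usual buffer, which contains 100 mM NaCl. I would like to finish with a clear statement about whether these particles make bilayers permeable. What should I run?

Most people would add particles in the usual buffer and compare them with a blank. That cannot separate damage by particles from damage that needs particles and salt together. Citrate-stabilised gold can release dye rapidly in saline and hardly at all in low salt, while the saline blank stays flat.

Make the medium a variable. Exchange your vesicles into buffered sucrose, then prepare sucrose and NaCl media with identical dilute buffer and pH, both matched to the measured osmolarity of your calcein solution. Record time courses with and without particles in each, keeping the vesicle batch and particle-to-lipid ratio fixed. Finish with Triton and calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using each medium's own blank.

Release only in NaCl should be reported as salt-dependent leakage. Release in both means added salt is unnecessary. To exclude protection by sucrose, repeat with neither osmolyte, including a blank for osmotic leakage. Measure binding separately, because particles can attach to a membrane and bend it without letting dye out.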